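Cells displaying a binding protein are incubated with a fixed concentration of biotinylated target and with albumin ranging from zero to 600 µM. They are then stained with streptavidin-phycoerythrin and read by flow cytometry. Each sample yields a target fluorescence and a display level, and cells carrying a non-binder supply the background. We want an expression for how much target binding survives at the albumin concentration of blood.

Write the background-subtracted signal per displayed protein as S = cθE, where c is constant, θ is the occupancy that competition allows, and E is any enhancement by albumin. Concentrated albumin can push E above one, hiding competition. Non-binders have θ = 0, so they cannot reveal E.

Therefore, run an unrelated binder of the same target, lacking albumin affinity, at every concentration. Its R = S(with albumin)/S(without) estimates E, so Q = R(candidate)/R(reference) approximates the binding retained. This unvalidated cancellation assumes equal enhancement, so match occupancies and check with a second reference.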